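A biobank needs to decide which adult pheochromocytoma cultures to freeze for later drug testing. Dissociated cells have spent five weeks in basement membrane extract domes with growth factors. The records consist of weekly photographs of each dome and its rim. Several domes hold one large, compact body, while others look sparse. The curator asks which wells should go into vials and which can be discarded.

**Likely problem:** The large body may be a contracted web of mesenchymal-looking cells. Organoids can arise beyond the matrix from about the second week, so these photographs could lead you to bank the wrong material and discard productive wells.

**Remedy:**

1. Scan every well from wall to wall at 4×, including the dome's depth, and examine structures at 10× or 20×.
2. Rank wells by organoids per viable cell plated, using one size threshold and recording location and day. Exclude dense clusters and plated aggregates.
3. Keep sparse wells, as first passage may need nine weeks. Feed by hand from a clear spot and check the removed medium.
4. Collect the medium and floor rinse before dissolving the dome. Label dense clusters separately, then rescan for leftovers.
5. Compare synaptophysin, chromogranin A, SOX10 and nestin with the source tumour. These markers cannot reliably separate clusters from organoids.

**Limits:** This pattern rests on little evidence, so confirm it in your scans. Recovery after freezing is unproven, so thaw a test vial before promising stocks.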